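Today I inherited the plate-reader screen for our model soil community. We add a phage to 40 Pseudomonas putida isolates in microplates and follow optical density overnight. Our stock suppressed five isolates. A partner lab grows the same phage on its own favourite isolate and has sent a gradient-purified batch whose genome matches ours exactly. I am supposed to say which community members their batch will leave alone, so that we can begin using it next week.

The easy answer is the same 35 isolates, but I have no good basis for it. Their particles came out of a different bacterium. Whatever that host did to them comes along into a microplate well just as it would onto a lawn.

On lawns, changing the producer can take a phage from about a tenth of a panel to over two thirds. Identical genomes and purification don't rule this out, and neither would matching restriction-modification annotations. The suspected cause, DNA methylation, is invisible to routine sequencing. Evidence on the size is thin and comes from concentrated spots, so I need to measure it in broth.

I'll ask whether other phages have been grown on both producers, which would suggest a direction and size. Otherwise my forecast must allow anything from fewer than five isolates suppressed to most of the panel. I expect little change only for isolates lacking the receptor.

First I'll obtain their strain, grow one plaque-purified line on both producers and log two separate stocks. They go on the same plates at equal titre, in triplicate, with phage-free controls. I'll score strong, partial or absent suppression using thresholds set beforehand. Dice similarity, 2c/(a+b), will summarise agreement, with a and b the numbers suppressed by each stock and c the number suppressed by both. Any later comparison of phage genotypes must use a shared producer.

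If the stocks disagree, I'll gradient-purify both and repeat to exclude soluble inhibitors, then sequence for mutations and stray prophages. Low optical density doesn't prove replication, so I'll plate dilutions and divide each isolate's titre by the titre on one reference strain to get efficiency of plating.

Finally, I'll swap the producers for a passage. A pattern that tracks the latest producer indicates a reversible, non-genetic effect. Calling it methylation would require comparing modifications in the native DNA.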